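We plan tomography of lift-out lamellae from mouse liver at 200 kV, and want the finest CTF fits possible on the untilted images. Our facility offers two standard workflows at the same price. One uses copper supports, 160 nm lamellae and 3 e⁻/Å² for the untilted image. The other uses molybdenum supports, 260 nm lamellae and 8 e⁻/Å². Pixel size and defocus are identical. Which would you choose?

One option gathers more signal but draws it from a deeper stack of material, and those two changes needn't compensate for each other. Signal beats down noise. Depth can scramble the finest part of a pattern before it ever reaches the detector.

In a lamella, that scrambling probably comes from adding Thon rings over a range of defocus. Your second workflow could therefore return reassuring scores with fits that stop sooner, after spending more of the tissue's dose allowance.

In untilted cell lamellae at 300 kV, increasing dose from about 1 to 9 e⁻/Å² strengthens the score without appreciably extending the fit, whereas thinner areas tend to fit further. I suspect that holds for liver at 200 kV, though the evidence doesn't cover it, so I would choose the first workflow and test it early. Record untilted images at both 3 and 8 e⁻/Å² on fresh areas of varied thickness, then measure those areas in tomograms. At matched thickness, the higher dose should change the score and little else. If so, stay at 3 e⁻/Å², and ask for thinner milling whenever the fits fall short.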